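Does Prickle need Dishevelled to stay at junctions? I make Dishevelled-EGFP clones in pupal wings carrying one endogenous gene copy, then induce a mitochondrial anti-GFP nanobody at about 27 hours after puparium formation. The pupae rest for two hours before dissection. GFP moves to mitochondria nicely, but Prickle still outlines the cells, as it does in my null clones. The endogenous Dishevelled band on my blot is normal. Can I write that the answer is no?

Not yet, because the rest period could hide the event. After sudden Dishevelled removal, Prickle can enter the cytoplasm and be back on membranes within an hour. Null clones need not show this, possibly because they have had time to adapt.

Shock at 38°C for 90 to 120 minutes, no longer, and fix the first pupae at once. Collect more every hour to establish recovery for your tool. Score polarity separately from membrane association, since returning Prickle can be patchy and unpolarized. Run uninduced, heat-only and nanobody-without-target controls.

Don't count on the endogenous copy to protect the junctions. Capturing the tagged pool can act dominantly while the blot stays normal, so stain to see where Dishevelled is, and repeat in a null background.

Look beyond the clone as well, because release can travel distally into cells with no fusion. Place a fixed-size circle in the cytoplasm of successive cells on each side, average per wing, and normalize to where the signal settles to baseline.

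Finally, confirm by protease cleavage, checking that total Prickle, E-cadherin and the cytoskeleton are unchanged.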